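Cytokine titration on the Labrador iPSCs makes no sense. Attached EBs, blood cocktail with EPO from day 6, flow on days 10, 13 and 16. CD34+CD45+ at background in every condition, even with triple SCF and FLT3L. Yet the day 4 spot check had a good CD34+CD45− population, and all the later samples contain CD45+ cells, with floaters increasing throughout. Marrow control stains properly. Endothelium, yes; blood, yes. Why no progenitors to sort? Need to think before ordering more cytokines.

My best bet is that I'm sampling too late. In attached dog EBs, CD34+CD45+ cells can peak around days 6 to 7, just as the blood cocktail goes in, and be gone by day 9. That would put them between my day 4 endothelium and day 10 blood, and explain why triple SCF and FLT3L changed nothing. Floaters are a misleading cue because they keep accumulating as this apparently primitive wave turns erythroid. No more cytokines yet.

The second possibility is that the gate is wrong for these cultures. In human differentiations, the earliest blood progenitors appear before CD45 does, so my line might lose CD34 as it gains CD45 and barely pass through double positive. Third, I could be losing them at harvest, either left in the adherent layer or stripped of epitope by digestion. The marrow shows that the antibodies work, but only tests the harvest if it gets the same enzyme.

The window may differ in my line, so next run I'll keep the standard cocktail and sample daily from day 5 to day 10, counting EB plating as day 0, with one later point and a no-EPO arm. I'll retain the floaters at the day 6 medium change, stain floaters and adherent cells separately, record absolute counts, and include a CD34 FMO and enzyme-treated marrow. Each fraction also goes into methylcellulose at about 20,000 and 50,000 cells per dish, with dog marrow to show the medium supports canine colonies. I'd expect mostly small, primitive-type erythroid colonies. Meanwhile, a cytospin of the current floaters will tell me whether they're blasts or mostly macrophages and erythroid cells.

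An early peak of double positives and colonies means I just sort then, probably on day 7, about a day after round cells first appear. For more cells, I'll add wells rather than days. Colonies without double positives mean I should sort all four CD34/CD45 quadrants and see which grows. If activity sits in the adherent layer or treated marrow loses CD34, I need to fix the harvest, starting with collagenase.

If there are hardly any colonies at any point, I'll replate day 4 CD34+ cells on OP9 to test their blood potential, then revisit mesoderm patterning with CHIR99021 and SB431542 around days 2 to 3. Either change means remapping the timing.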